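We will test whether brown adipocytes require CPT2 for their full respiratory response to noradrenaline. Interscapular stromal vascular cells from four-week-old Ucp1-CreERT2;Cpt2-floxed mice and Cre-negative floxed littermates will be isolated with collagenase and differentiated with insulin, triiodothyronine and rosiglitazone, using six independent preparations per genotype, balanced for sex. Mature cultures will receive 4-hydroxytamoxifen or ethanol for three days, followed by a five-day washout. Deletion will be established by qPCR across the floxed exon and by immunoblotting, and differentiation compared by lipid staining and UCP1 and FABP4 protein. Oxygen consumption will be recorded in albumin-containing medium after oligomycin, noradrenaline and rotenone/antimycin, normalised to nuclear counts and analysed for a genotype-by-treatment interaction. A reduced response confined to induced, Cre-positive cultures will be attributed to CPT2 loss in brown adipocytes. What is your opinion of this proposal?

The first thing to establish is what these cells will be when they reach the respirometer. They differentiate with CPT2 intact, and only those expressing Ucp1 should recombine, so a developmental defect is unlikely to masquerade as a metabolic one. Existing mitochondrial protein could outlast the deleted gene, but up to eight days are available for turnover, and your immunoblot tests this directly. Undifferentiated cells will retain the gene, so some residual signal is expected.

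Those extra days also give mature adipocytes time to lose their brown character, detach or accumulate lipid as oxidation declines. Lipid staining, UCP1 and FABP4 should expose a substantial shift, while nuclear counts account for cell loss. Hydroxytamoxifen can linger in lipid droplets and affect mitochondria despite washout, but treated Cre-negative cultures share that exposure. Ethanol-treated Cre-positive cultures cover the transgene and leaky recombination. Toxicity from activated Cre is not separately controlled, although a brief induction in nondividing cells, followed by recovery, makes it a weak explanation.

During the assay, noradrenaline releases fatty acids from the cells' own stores within minutes, so no added lipid is needed. These could uncouple mitochondria nonspecifically, but albumin buffers the excess. Oligomycin removes mitochondrial ATP production, which might limit fatty acid activation, yet glycolysis in ordinary glucose-containing medium can generally support it, and your control cultures will show whether the response survives. Fatty acids can still activate UCP1 without CPT2, while their oxidation is impaired, which is the dependence you want to test. Any accompanying acylcarnitine accumulation would itself result from CPT2 loss, so it does not undermine your attribution.

I would go ahead as planned. I am fairly confident that the main risks are either controlled or would be visible in measurements you already intend to make. A reduction confined to induced, Cre-positive cultures, with protein loss confirmed and differentiation comparable, would reasonably support a requirement for CPT2 in the full response of cultured brown adipocytes.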